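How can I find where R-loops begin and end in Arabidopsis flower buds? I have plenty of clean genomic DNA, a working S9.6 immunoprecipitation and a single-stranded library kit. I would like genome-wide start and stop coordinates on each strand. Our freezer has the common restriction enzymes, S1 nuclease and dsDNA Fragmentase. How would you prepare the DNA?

Buy mung bean nuclease. You need to remove the displaced strand and cut the hybrid–duplex junction while keeping a hybrid for S9.6 to bind, and it does all three. Restriction enzymes mostly give you the coordinates of their own sites. S1 and Fragmentase tend to give misplaced boundaries and weaker enrichment, and a brief digest is no reliable fix. S1 might work after optimization, but you would have to demonstrate that.

Incubate your DNA overnight at 37 °C with 5 U of TaKaRa enzyme in 100 µl, titrating for other brands or DNA loads. Clean up with phenol-chloroform, shear to around 250 bp, and continue with your pulldown and kit. Call boundaries where read starts stack above the random sonication ends.

Your signal should vanish with RNase H pretreatment, and peaks should usually be narrower than in a matched restriction library, on the same loci and strands. Support for nucleotide-level precision is limited, so check it yourself. Treat 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, immunoprecipitate and sequence. Reads should begin at its known junction.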